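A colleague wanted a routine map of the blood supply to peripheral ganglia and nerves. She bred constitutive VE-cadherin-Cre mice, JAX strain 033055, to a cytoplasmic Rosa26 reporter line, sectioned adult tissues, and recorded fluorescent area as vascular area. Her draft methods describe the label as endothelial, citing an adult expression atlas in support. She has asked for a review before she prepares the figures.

The measurement needs revising, because sensory neurons should be presumed labeled in this cross. The strain recombines in nearly all neurons of the lumbar dorsal root and nodose ganglia. Their large, round cell bodies will inflate fluorescent area, and their axons may resemble fine vessels. Sympathetic stellate neurons are spared, so the error could make sensory ganglia look better supplied than sympathetic ones.

The atlas cannot establish specificity. A short spell of promoter activity in the embryo, which is the likely cause, would leave the reporter on permanently.

She should stain sensory and sympathetic ganglia from several untreated adults for NeuN and CD31, then score the fraction of fluorescent neurons in each separately. Vessels provide a positive control, and reporter-negative littermates reveal autofluorescence. This check matters because the evidence covers few animals and a single Rosa26 allele.

She should then remeasure the vessels, accepting only tubular, CD31-positive structures. If she needs unlabeled dorsal root ganglion neurons, Tie2-Cre (JAX 008863) is suitable, although it too marks blood lineages.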